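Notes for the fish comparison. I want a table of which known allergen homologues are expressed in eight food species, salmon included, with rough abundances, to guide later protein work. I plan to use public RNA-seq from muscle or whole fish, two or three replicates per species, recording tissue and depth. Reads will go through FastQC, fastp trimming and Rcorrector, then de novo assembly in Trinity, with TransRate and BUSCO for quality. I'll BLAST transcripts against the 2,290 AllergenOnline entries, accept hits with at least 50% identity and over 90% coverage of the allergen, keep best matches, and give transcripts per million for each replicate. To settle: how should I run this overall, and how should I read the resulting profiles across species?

The step I'd examine is whether assembly delivers the near-complete transcripts your filter demands. Roughly, 30 million read pairs give 4-fold coverage at 1 TPM and 40-fold at 10 TPM, so depth should limit only rare transcripts. Parvalbumin, probably at thousands of TPM, needs just 300 contiguous coding bases to pass. Collagen, often far scarcer, needs nearly 4,000 against a full-length entry, through repetitive Gly-X-Y sequence.

More depth won't necessarily help. Trinity builds from 25-base words, and salmon's duplicated genes, often around 90% identical, share many of them. Paralogues and splice forms can therefore fragment or fuse even when abundant, which also threatens tropomyosin and parvalbumin isoforms. One central break leaves two pieces with 50% coverage, and both fail. Good BUSCO scores say little about these families.

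Tissue also matters, because whole fish dilutes muscle transcripts and adds skin and bone collagen, plausibly shifting values severalfold.

Expect the pipeline to recover most short, abundant allergens but leave false gaps, especially for collagen and in salmon. Keep it for discovery, but also quantify against annotated reference transcripts wherever available, and compare both routes in salmon. Retain partial hits, combine their coverage per allergen, and check every blank by translated read searching. Sum TPM across paralogues, compare matching tissues, and mark entries as complete, partial or not detected. Read the profiles as minimum inventories with rough transcript abundances, and don't drop an allergen from protein work because its cell is empty.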